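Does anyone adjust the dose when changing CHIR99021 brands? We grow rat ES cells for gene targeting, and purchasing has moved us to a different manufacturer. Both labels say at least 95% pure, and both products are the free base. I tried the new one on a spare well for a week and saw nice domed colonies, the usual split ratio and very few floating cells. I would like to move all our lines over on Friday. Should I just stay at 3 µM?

Keep 3 µM, but leave your lines in the old brand until you have compared karyotypes. A good-looking well cannot settle this. With similarly labelled CHIR99021 from another maker, rat ES cells can grow as usual while the aneuploid share doubles or worse in roughly a week. The evidence is limited and your product may be fine, but lowering the dose is no proven safeguard.

Thaw one karyotyped vial and put half in each brand, changing nothing else. After at least three two-day passages, have someone blind to the labels score around 55 G-banded spreads per half. Add a second line if you can.

If a and b are the old and new euploid fractions, from m and n spreads, the loss is a − b, give or take 1.96 × √[a(1 − a)/m + b(1 − b)/n]. Move over only when b clears your injection cutoff and the top of that range is a loss you can accept. Count more if it is unclear. If the brand fails, discard the exposed cells and ask purchasing for the original.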